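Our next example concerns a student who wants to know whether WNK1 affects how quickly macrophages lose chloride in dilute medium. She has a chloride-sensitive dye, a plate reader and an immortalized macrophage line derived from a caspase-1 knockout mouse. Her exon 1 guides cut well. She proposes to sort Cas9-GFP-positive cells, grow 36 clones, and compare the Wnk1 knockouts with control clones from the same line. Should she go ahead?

Recall when Wnk1 knockouts are hard to recover. In immortalized macrophages with a complete NLRP3 inflammasome, the extra ion loss appears to kill nulls by pyroptosis before they form colonies. Now look at where her cells came from. They have no caspase-1, so that route to death is already closed, and her chloride measurement does not depend on it. She has no reason to switch lines or arrange conditional deletion. She should clone as proposed, confirm the knockouts by sequence and immunoblot, and run her assay.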